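A worm biologist who feeds larvae a fluorescent fatty acid will ordinarily take the brightest dots for gut granules, a kind of lysosome-related compartment. In daf-2 larvae that have just entered dormancy, however, most such dots are lipid droplets, perhaps because the animals have laid down reserves.

A cytometrist will just as readily take a CD14-positive cell for a monocyte. In human liver, some are true T cells, probably coated with protein from nearby myeloid cells. The biology differs, but both observers treat a clue that was sufficient in one context as proof of identity everywhere.

Exercise

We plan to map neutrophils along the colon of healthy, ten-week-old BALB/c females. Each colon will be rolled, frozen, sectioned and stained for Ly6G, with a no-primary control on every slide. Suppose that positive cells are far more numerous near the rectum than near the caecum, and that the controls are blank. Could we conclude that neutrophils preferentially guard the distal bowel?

Solution

Identity again hangs on one clue, and moving along an organ changes the cells that might share it. Reading Ly6G as "neutrophil" matches reading brightness as "granule" or CD14 as "monocyte". The overlooked owners here are epithelial, and their distribution would create an apparent immune gradient in a bowel with very few neutrophils at either end. Unlike the liver T cells, they transcribe the gene themselves, so finding its RNA would only repeat the mistake. Blank controls are no reassurance, because the antibody is binding its proper target.

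The conclusion does not follow. Distal colonocytes normally express Ly6G strongly, and proximal epithelium shows little or none. Repeat the map with neutrophil elastase, EpCAM and DAPI. Set epithelial cells aside first, count the remaining elastase-positive cells per length of muscularis mucosae, and verify lobed or ring-shaped nuclei in some. In the figure legend, attribute the continuous Ly6G-positive rows to distal colonocytes.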